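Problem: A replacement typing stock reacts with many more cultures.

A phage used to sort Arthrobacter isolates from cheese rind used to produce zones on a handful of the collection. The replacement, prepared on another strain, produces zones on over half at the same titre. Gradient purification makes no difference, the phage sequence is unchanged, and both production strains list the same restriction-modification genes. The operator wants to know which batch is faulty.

Spot patterns arise from both the phage and the cells that produced it, so both batches may be sound. Changing those cells can widen or narrow the pattern severalfold, even with all these checks passed. DNA methylation is a possible, unproven cause that none of them measures.

Regrow each batch on the other production strain, match titres and spot old and new stocks together in triplicate. If the pattern follows the latest producer, the change is reversible and non-genetic. Fix one producer for typing, label stocks accordingly, and establish fresh reference patterns whenever it changes.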